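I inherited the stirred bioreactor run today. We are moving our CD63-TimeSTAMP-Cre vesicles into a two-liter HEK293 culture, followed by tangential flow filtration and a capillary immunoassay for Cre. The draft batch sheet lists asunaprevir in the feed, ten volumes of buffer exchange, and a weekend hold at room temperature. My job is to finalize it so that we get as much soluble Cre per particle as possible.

I must strike asunaprevir from the feed. Vesicles made with it stay almost entirely uncut despite washing and warming, so I cannot count on filtration to restore cleavage. Uninhibited NS3 seems slow enough to permit loading anyway. I will harvest around 48 hours after transfection and freeze after purification, dropping the hold. A side flask with 3 µM drug will be my uncleaved reference at equal particle numbers. Because the evidence is thin, I will also compare 0 and 24 hours at 37 °C. Poor release would mean another run, perhaps with a DnaB mini-intein.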